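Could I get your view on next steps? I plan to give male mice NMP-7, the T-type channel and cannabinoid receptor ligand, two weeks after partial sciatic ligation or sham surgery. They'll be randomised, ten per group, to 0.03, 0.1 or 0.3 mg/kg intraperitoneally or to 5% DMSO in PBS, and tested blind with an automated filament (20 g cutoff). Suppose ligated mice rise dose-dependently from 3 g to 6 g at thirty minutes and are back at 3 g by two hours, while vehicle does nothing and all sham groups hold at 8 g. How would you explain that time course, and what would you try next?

Let's draw the curves first. Our ligated mice start at 3 g, reach 6 g at thirty minutes and return to 3 g by two hours, while shams run flat at 8 g. At the best dose we have recovered three of the five grams lost, or about 60% of the deficit.

Before calling that pain relief, we should ask whether the mice are just slow to lift a paw. Cannabinoid agonism and T-type block can both sedate, and on a rising force ramp a late response reads as a higher threshold. But to explain our result, that delay would have to add about 3 g, and it should appear in dosed shams too. They stay at 8 g with 12 g of room below the cutoff, so no ceiling is hiding it. Motor impairment that large, yet confined to ligated mice, is unlikely. The flat vehicle group likewise argues against injection stress or repeated testing as the cause.

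Now we can consider the decay. A small lipophilic molecule given intraperitoneally is usually absorbed quickly, then redistributed and cleared quickly in a mouse. The nerve injury remains, so hypersensitivity returns as drug levels fall. Rapid receptor desensitisation could draw a similar curve, but we don't need it to explain a two-hour effect after one small dose.

So we would read this as real, reversible relief of mechanical hypersensitivity, with a duration most likely set by exposure. Next we would test 0.3 mg/kg at 15, 30, 60, 90 and 120 minutes, measure plasma and spinal cord levels in separate mice, and redose at two hours. A renewed response would favour clearance over acute tolerance. Then we would look for the target using a CB1 antagonist such as AM281, a CB2 antagonist such as AM630, and Cav3.2-null mice, each with its own baseline controls. A rotarod test becomes worthwhile if we raise the dose.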